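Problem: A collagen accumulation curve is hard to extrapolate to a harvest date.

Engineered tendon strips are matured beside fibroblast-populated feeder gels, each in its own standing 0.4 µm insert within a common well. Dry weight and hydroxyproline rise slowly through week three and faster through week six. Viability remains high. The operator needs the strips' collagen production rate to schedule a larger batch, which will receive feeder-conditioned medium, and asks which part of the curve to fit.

Action: Establish who made the late collagen before fitting either part. Feeder fibroblasts can colonize a neighboring insert within about three weeks without harming viability. Their matrix would inflate the rate, and a batch given only medium would miss its target. This is sparsely documented and inconsistent across laboratories, so confirm it locally.

Above all, test strips and their surface layers for a feeder-specific genotype or stable label, against feeder and unexposed strip controls. If no marker exists, rerun with one. Collagen I cannot identify the producer.

Include cell-free gels and feeders paired with empty inserts, remembering that clean blanks do not clear occupied wells. Check floors, walls and strips weekly, comparing cell arrival with the bend in the curve. Image before harvest rinses, then stain floors and both membrane faces for nuclei.

Report the crossover fraction and fit with and without affected wells. If needed, change plates at each feeding and retest. Base the schedule on strips grown in filtered conditioned medium. Label unverified rates as co-culture values with contact not excluded.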